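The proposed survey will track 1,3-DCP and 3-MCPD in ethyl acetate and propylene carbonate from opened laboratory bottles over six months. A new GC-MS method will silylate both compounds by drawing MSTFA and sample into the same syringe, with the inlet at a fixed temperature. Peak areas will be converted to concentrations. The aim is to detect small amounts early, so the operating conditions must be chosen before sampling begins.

We will start development with the inlet near 100 °C, where these analytes respond more strongly than at the routine 200–250 °C. Colder settings give weaker, more scattered peaks and will be omitted. As results differ between laboratories, a local comparison will fix the final value.

Standards in each solvent will be injected in triplicate at 100, 150 and 250 °C, using 1 µL of MSTFA, 0.2 µL of air, 1 µL of standard and 60 seconds splitless. A reference, made from 20 µL each of standard and MSTFA held sealed and unpierced at 70 °C for 60 minutes, will be injected alone (2 µL) at every setting.

Selection will rest on raw areas, since normalization to labeled analogues conceals losses. Survey samples will receive those analogues before preparation for quantitation.

If cooling benefits only the sandwich, the survey will use the temperature with the strongest repeatable response for the weaker analyte. If it benefits both, we will run cooler and examine the liner and injection volume. If 250 °C performs at least as well, we will use it.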